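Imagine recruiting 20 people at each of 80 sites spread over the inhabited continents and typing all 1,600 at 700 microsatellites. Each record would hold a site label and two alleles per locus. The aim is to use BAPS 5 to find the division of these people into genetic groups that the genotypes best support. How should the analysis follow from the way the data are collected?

People inherit alleles from their populations, so those recruited together tend to belong together genetically. Grouping whole sites should therefore give a good partition, with only 80 units to arrange.

Now, the log marginal likelihood (logML) depends only on who is grouped with whom, once individuals, loci and model are fixed. Under the default uniform prior, the highest logML marks the best partition. Any site partition S is among the possible individual partitions, provided the ceiling K allows its number of clusters. Hence:

logML(optimal individual partition) ≥ logML(S).

A search that finishes below logML(S) has therefore missed the optimum. BAPS 5 does this on large, worldwide human microsatellite data at modest ceilings, and can lose roughly half the clusters even when K exceeds the expected number.

The inequality supplies the method. Obtain S as the best of ten site-level runs at K = 30. Then cluster individuals starting from S, so that reassignment can improve it. If you cannot set the start, raise K into the high hundreds, above 800 if required, until the score reaches or passes logML(S).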